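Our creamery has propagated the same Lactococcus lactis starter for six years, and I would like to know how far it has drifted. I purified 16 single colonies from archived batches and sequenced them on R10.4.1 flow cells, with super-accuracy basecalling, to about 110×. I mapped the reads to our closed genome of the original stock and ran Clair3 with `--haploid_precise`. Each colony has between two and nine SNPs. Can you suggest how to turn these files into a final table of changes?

Add a second caller before you tabulate anything. Clair3 sometimes labels a well-supported SNP heterozygous, and your setting then silently deletes it. A mutation deleted from every colony that carries it appears in none of your files, so rechecking the listed positions would still understate drift. Admitting all heterozygous calls would introduce more errors than it corrects.

1. Run PACU or BCFtools on the same alignments.
2. Filter each caller separately, starting near 0.8 allele frequency and choosing quality cutoffs from its own scores.
3. Pool positions from both callers and all 16 colonies, and recount bases in every colony. Assign N unless both strands show a clear majority.
4. Where the callers disagree, rerun Clair3 without the haploid option. Restore a heterozygous call only if the second caller and the counts support it.
5. Keep insertion sequences and other repeats wherever reads map uniquely at normal depth.

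Evidence for this loss comes from Enterobacterales and one Clair3 version, and the rescue steps have not been benchmarked. Keep mapping as your default, but check both mapping and polished-assembly calls against Illumina data for a few colonies.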